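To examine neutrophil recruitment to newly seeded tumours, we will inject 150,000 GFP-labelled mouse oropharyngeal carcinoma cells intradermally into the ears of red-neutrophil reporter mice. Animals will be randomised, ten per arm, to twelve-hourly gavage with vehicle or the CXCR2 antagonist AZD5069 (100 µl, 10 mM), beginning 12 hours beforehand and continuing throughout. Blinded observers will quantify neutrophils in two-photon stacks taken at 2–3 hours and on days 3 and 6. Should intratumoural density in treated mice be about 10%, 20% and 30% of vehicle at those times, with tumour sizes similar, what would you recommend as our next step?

The needle and injected fluid do more than deliver cells: they make a wound, which recruits neutrophils partly through CXCR2. Much of the 2–3 hour signal could therefore be an injury response, and its suppression says little about tumour-specific attraction. That response should largely subside within a few days, however, so it is unlikely to explain reductions of 80% and 70% on days 3 and 6.

The drug also acts outside the ear. Each gavage delivers 1 µmol, roughly 20 mg/kg, and CXCR2 helps release neutrophils from marrow as well as guide them into tissue. A smaller circulating pool could contribute appreciably, although blood counts would have to fall by roughly 70–90% to explain everything through supply alone. This affects where the drug is acting, while leaving the reduction in tumour neutrophils real.

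Gavage stress, solvent, ear preparation and imaging are shared by both arms, provided the vehicle matches the drug formulation, and are unlikely to create so large a difference. Similar tumour sizes also remove the main concern about comparing densities. The rise from 10% to 30% need not mean that the drug is failing, since other chemoattractants or a changing vehicle count could produce it.

The result would support CXCR2 as a major contributor to neutrophil accumulation in these tumours, with no evident effect on size by day 6. The recommended next step is to repeat the treatment with blood neutrophil counts at each imaging time, adding buffer-injected ears and scoring the tumour margin separately from its interior. Preserved blood counts would point to impaired local recruitment, and neutrophils gathering at the margin would point to impaired entry. If blood counts fall substantially, short-term homing of co-transferred, labelled wild-type and CXCR2-deficient neutrophils would separate supply from recruitment.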